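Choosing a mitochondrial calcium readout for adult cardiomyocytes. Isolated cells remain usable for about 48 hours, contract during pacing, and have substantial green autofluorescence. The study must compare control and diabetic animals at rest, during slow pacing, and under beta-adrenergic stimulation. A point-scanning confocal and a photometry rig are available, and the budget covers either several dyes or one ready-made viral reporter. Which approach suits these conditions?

I'd buy an adenoviral, matrix-targeted reporter and use the confocal. Reliable targeting matters most here, because even a little cytosolic dye can masquerade as mitochondrial uptake during pacing. Mito-GCaMP6f is a practical choice, usually bright enough to exceed the autofluorescence within 36 to 48 hours. A red reporter such as mito-R-GECO1 avoids more background if available, but is pH sensitive and can photoswitch under blue light.

1. Pilot expression and survival in both groups, since diabetic cells may deteriorate sooner. Plate on laminin, infect immediately after attachment at MOIs of about 50, 100 and 200, and image at a fixed time. Confirm targeting with a far-red MitoTracker.

2. Run uninfected cells through the whole protocol. Flavoprotein fluorescence changes with workload and diabetes, so subtracting one resting background value can mislead you.

3. Perfuse at 35 to 37 °C with 1.2 to 1.8 mM calcium. Record two minutes at rest, three at 0.5 Hz, and five with 100 nM isoproterenol while pacing.

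4. Open the pinhole to about two Airy units, use large regions, and compare diastolic frames to limit motion artefacts. Avoid blebbistatin, which fluoresces, is phototoxic under blue light and reduces workload.

5. Calibrate at the end by permeabilizing and applying zero and saturating calcium with ionophore. Raw intensity cannot establish a difference in resting calcium.

6. Measure cytosolic transients in sister cells on the photometry rig, if you can borrow some Fura-2, because diabetes often changes them. Aim for around ten cells from each of five or six animals per group, and analyse by animal.

Choose dyes instead if your cells lose their diabetic phenotype in culture, which you can test before ordering by comparing shortening on days zero and two. In that case, cold-load fresh cells with about 5 µM Rhod-2 AM, allow warm de-esterification, and verify that cytosolic signal is gone. Check membrane potential separately with TMRM, since Rhod-2 loading depends on it.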